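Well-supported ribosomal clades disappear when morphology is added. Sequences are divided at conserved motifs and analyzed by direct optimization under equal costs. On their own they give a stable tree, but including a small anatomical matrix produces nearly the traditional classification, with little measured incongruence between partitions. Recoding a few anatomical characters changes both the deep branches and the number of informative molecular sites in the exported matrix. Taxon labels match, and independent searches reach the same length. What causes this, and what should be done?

The likely cause is that direct optimization refits the alignment to the tree morphology favors, hiding conflict. The exported matrix is an implied alignment, so its informative sites change with the topology, and its apparent congruence is partly circular.

1. Score the unaligned sequences alone on the molecular and combined trees. Similar costs show that morphology can cheaply overturn them. If the penalty exceeds morphology's unweighted saving, check for unintended weights.
2. Load positions that secondary structure aligns confidently as prealigned, so morphology can't shift them. Check the pairing, since mistakes become fixed. Optimize only ambiguous regions, as separate fragments, keeping non-homologous helices apart.
3. Repeat the separate and combined analyses under both anatomical codings, with and without ambiguous regions. Constraints naturally lengthen trees.
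4. Recalculate incongruence and Bremer support under those constraints, since resampling implied alignments can inflate support.
5. Report clades that still change as unresolved, and test them with protein-coding loci.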